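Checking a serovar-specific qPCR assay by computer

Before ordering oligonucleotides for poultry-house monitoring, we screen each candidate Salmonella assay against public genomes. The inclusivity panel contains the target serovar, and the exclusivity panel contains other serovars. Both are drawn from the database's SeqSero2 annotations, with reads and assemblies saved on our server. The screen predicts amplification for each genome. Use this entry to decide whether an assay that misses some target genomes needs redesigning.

Both panels were defined by SeqSero2 runs that we did not perform. Those calls may not reproduce, so an apparent miss could be a correct rejection of another serovar. Broadening the primers to capture it would damage the assay.

1. Rerun SeqSero2 on both panels, recording version, settings and input. This matters most, because a shift of a few percent could explain most misses. Rates are not well established across serovars.
2. Obtain bettercallsal calls from reads and SISTR calls from assemblies. Give the stored call and SISTR's antigen, cgMLST and overall calls their own columns, since they rest on different evidence.
3. Calculate matching calls over genomes compared for all source pairs. Bin conflicts by replacement serovar and antigen to expose systematic shifts. List incomplete formulas apart.
4. Withhold genomes with multiple bettercallsal serovars and SISTR quality warnings. Mixed strains can yield an antigen combination belonging to neither.
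5. Add references for every replacement serovar, ideally laboratory-confirmed, so that disputed genomes have something to group with.
6. Infer a tree from fliC or fljB for H conflicts, or rfb for O conflicts, including undisputed targets. This shows whose antigen genes they carry.
7. Cluster cgMLST allele profiles and pangenome content independently to see whether the separation extends across the genome.
8. Move a group between panels when local typing, tree and clustering all oppose its annotation. Do so even if the cgMLST label disagrees, since a nearest-reference name can conceal an antigen difference. Seven-gene MLST can miss it too.
9. Leave groups unresolved if only overall similarity favours renaming, because one serovar can span several lineages. Test representatives with antisera where available.
10. Rescore the assay with and without unresolved groups before considering redesign. Describe the result as concordance, and note that true targets filed under unsampled names remain untested.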